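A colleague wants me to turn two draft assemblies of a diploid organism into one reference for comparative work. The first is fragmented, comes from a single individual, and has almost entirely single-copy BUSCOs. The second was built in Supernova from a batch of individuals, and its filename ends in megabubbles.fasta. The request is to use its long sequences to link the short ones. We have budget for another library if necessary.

First I will spend that budget on linked reads from one individual, so that I can scaffold with just one of its pseudohap2 outputs. The most redundant input is my best predictor of the result, even when it serves only as a guide. The existing file includes both versions of phased regions, probably with further redundancy from pooling. Using it could turn many or most complete BUSCOs into false duplicates and make ordinary gene families look expanded. Whether a fresh export of the batch would suffice is unknown.

The new pseudo-haplotype must also earn my trust. I will measure its BUSCO duplication, map reads to find regions with half the normal coverage, and compare its length with a k-mer estimate from the same individual. Evidence of surplus alleles means running Purge Haplotigs and repeating those measurements, while preserving copies that depth supports.

Evidence on how much redundancy different pipelines transfer is thin. A tool that never imports or repeats sequence should add none, but I will verify that by comparing length and BUSCO results before and after scaffolding.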